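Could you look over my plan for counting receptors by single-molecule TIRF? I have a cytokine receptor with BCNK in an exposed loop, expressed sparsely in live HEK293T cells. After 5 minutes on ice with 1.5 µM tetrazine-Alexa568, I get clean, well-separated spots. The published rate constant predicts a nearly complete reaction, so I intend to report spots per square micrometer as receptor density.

First measure what fraction of your receptors carry dye. Fuse eGFP to the cytoplasmic tail, calibrate both fluorophores' molecular brightness by fluorescence correlation spectroscopy, and convert confocal membrane counts into molecule numbers. Efficiency is N(dye) / [N(visible eGFP)/0.8], allowing for dark eGFP. Divide your spot density by it.

Solution kinetics can mislead on cells, where labeling bursts for 1-2 minutes and then crawls, leaving perhaps four receptors in five invisible. Extra time, warmth or dye brings diminishing returns, and extra dye can injure cells. Laboratories report mixed yields, so check yours.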